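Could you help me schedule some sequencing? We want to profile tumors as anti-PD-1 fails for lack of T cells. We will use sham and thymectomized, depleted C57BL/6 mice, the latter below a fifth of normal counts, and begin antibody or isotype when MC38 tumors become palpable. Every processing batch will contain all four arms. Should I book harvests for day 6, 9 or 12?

Batch effects would be most people's concern, but your balanced processing deals with them.

All three dates assume that a reduced workforce will fail at light work. Often it succeeds, because numbers are not yet limiting. Your remaining T cells may control these small tumors, so you could pay to sequence successful treatment and interpret it as failure.

Anti-PD-1 alone may not expose even severe lymphopenia, so book a growth pilot first. Test both hosts at several starting sizes, including 100–200 mm³, where laboratories get conflicting results in normal mice. If advanced tumors resist in both, try 12 Gy locally with 4 mg/kg cisplatin in all arms at 100–150 mm³, followed by antibody or isotype on days 2, 5 and 8. This can confine the benefit to shams, though support is limited. If it does so for you, harvest separate mice 6, 9 and 12 days after irradiation.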